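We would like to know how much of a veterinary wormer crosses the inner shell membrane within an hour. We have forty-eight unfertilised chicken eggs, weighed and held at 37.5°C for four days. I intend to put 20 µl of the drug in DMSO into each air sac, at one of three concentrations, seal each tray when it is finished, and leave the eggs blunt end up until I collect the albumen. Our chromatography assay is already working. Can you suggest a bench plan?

Go ahead with dosing by the tray and leave the eggs standing. Upright waiting is a concern when an egg contains an early embryo, which floats beneath the air sac and is thought to be harmed there by concentrated DMSO. Such eggs should be sealed and laid down one at a time, immediately. Yours are unfertilised, so there is no embryo to protect, and standing them up usefully keeps the drop on the membrane you are studying.

1. Candle the eggs, outline the air sacs and discard any with cracks or displaced sacs.
2. Allocate them randomly to the three concentrations and a DMSO blank, with every group represented on each tray.
3. Prepare the solutions, collection tubes and molten paraffin. If you express doses per gram of egg, multiply the dose in µg/g by egg mass in grams and divide by 20 µl to obtain µg/µl.
4. Stand a tray blunt end up, then disinfect and drill all its eggs.
5. Dispense 20 µl onto each inner membrane and note the time. Replace any egg whose membrane you puncture, since a leak would be counted as permeation.
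6. Seal the batch and hold it upright at 37.5°C. Stagger the trays so that you can open every egg an hour after its own injection.
7. Open each egg away from the air sac, taking care that leftover dose does not run into the sample. Collect all the albumen, weigh it and mix it thoroughly before taking an aliquot.
8. Assay the samples alongside blanks and spiked albumen to check recovery.

Multiply the concentration per gram by the albumen mass and divide by the amount applied to get the fraction recovered in albumen. This describes transfer under your conditions. If you later need to know what an embryo absorbs, measure that directly in plasma or tissue.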